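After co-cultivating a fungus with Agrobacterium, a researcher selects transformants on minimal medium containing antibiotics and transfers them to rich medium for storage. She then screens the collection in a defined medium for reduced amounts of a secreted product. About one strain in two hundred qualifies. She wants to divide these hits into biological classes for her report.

**Question 1. Which class might she dismiss too early?**

She might dismiss auxotrophs because selection used minimal medium. However, growth among bacteria and untransformed hyphae does not demonstrate independent growth. Those neighbors may supply missing nutrients, though that explanation remains a hypothesis.

**Question 2. If only one transformant in two thousand were auxotrophic, would it matter?**

It would. Their share of hits is their frequency times their chance of scoring, divided by the hit rate. Starved strains almost always score, giving 0.0005 × 1 / 0.005, or one hit in ten.

**Question 3. What would settle the matter?**

She should purify hits from single spores, exclude bacterial contamination, and spot equal numbers of washed spores apart on rich, antibiotic-free minimal and screening media. After a week, she should compare them with the parent. Strains growing well only on rich medium are candidates, which she can confirm through rescue with pooled and then single amino acids, vitamins or nucleobases. Recovery of both biomass and product under screening conditions places a hit in the nutritional class.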